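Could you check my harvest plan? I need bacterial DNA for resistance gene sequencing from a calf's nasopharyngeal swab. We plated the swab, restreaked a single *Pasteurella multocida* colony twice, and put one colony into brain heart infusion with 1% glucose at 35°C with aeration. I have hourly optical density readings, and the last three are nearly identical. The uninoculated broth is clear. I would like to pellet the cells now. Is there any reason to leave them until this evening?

Go ahead and pellet them now.

A plateau in total growth can mislead when a whole swab goes into broth. The abundant species then set the overall curve, while a minority such as *Histophilus somni* can keep increasing for hours. In that setting, you would choose the harvest time from species-specific qPCR curves in known-positive swabs.

Your broth received one colony from a twice-restreaked isolate. With a single organism present, the optical density curve already belongs to your target. There is no late-growing neighbor to wait for and essentially no calf DNA to outgrow, so a qPCR time course would add nothing useful.

1. Streak a loopful as your routine purity check.
2. Pellet a volume that stays within your extraction kit's cell limit.
3. Extract the DNA, measure it by fluorometry, and check it against the library kit's requirements.
4. After sequencing, divide the bases assigned to the isolate by its genome size. Confirm that this coverage is adequate before reporting any resistance gene as absent.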